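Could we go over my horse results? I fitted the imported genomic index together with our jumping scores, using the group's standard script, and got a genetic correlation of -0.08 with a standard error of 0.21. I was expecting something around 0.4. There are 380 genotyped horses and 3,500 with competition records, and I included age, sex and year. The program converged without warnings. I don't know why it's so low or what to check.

I would first suspect the data. Check that IDs match across files and that higher means better on both scales, since faults and placings run backwards. If you calculated the index locally, confirm that the counted alleles match the supplier's.

Next, check how the script treats the index. It should have a mean, a genetic effect and an estimated residual variance, plus a residual covariance if some horses have both records. An index is fully heritable in theory, but genotyping, imputation and pedigree errors add noise, so check those if its heritability is clearly below one. Fixing its residual at zero could then shrink the correlation, though that alone wouldn't turn 0.4 negative. Keep age, sex and year for jumping, with a permanent environmental effect if scores are repeated.

The quickest way to separate these is to plot adjusted mean jumping scores against the index for horses with both. A clearly positive slope points to the model or pedigree, while a negative one suggests a reversed scale. If it is flat, trace a dozen horses back to the original files.

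If everything checks out, the index may transfer poorly to your population, especially if only selected horses were genotyped. Your 95% interval is roughly -0.49 to 0.33, so 0.4 looks optimistic, but 0.2 remains plausible. Genotyping more sires with many recorded offspring would narrow it most efficiently.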